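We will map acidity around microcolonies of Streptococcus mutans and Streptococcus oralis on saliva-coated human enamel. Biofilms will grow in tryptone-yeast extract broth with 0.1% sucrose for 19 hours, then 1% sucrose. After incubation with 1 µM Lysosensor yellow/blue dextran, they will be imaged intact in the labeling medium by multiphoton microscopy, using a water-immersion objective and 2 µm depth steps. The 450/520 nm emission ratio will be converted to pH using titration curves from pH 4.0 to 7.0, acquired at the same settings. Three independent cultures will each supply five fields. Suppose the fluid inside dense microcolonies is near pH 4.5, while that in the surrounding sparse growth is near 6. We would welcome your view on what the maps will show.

Let's follow the probe inward. Dense glucan slows dextran entry, and streptococcal glucosyltransferases can incorporate some into the matrix. But a small dextran should penetrate over an ordinary incubation, and tethered dye still senses the surrounding fluid. Uneven loading cancels in the ratio unless the cores become nearly dark. Because we image in the labeling medium, we wash away neither probe nor acid.

Next we excite it. Bacterial NADH, broth and enamel also emit blue light, which could make acidic regions read too high. To erase a 1.5-unit difference, that background would have to rival the probe and offset a severalfold ratio change. Multiphoton excitation confines enamel fluorescence to the bottom slices, and elsewhere a modest bias is likelier. An unlabeled biofilm in the same broth gives us its size.

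Then the light travels out, with 450 nm scattering more than 520 nm. Over tens of micrometres, that shift should be small beside the pH response, and both values lie within our calibration.

We should therefore see acidic microcolony interiors near pH 4.5, with low 450/520 ratios, grading into sparse growth near 6. Precision will be poorer in the deepest slices and around pH 6, where the response flattens, but the pattern should be clear.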